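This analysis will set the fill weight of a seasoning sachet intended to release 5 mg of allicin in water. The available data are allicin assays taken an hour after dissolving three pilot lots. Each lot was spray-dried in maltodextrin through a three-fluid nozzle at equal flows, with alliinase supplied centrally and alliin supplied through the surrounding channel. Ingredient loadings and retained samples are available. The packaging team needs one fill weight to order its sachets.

Fill weight will be set from a new lot made with alliin inside and alliinase outside. Averaging the existing lots would probably build in an avoidable yield loss exceeding a fifth. Conversion during drying outweighs enzyme damage, apparently because alliin migrates into the still-wet core and meets active enzyme.

Because this effect is not established across dryers, we will compare both configurations with a matched blend of separately dried ingredients. Once the new lot matches that blend, fill weight in grams will equal 5 divided by its allicin release in mg per gram.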